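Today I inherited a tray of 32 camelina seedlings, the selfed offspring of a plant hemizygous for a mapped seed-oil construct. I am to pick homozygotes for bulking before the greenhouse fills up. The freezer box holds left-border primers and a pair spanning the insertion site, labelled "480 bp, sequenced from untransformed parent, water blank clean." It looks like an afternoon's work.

Camelina is hexaploid, so I need to ask what the spanning pair will do in a plant with no intact target. It may settle for a homeolog, also near 480 bp, that was outcompeted in the parent's DNA. The seedlings I want would then show two bands, and I would throw them away as hemizygotes. Neither control on the label tests this.

I will align the three subgenome copies and confirm that they differ inside the amplicon. After running both PCRs, I will sequence the spanning product from each two-band seedling, which is the step I cannot skip. Reads matching the target and the genomic part of the border product support hemizygosity. Consistent homeolog bases mark a probable homozygote.

If I see those, I will move the primers' 3' ends onto distinguishing bases and confirm that the candidates lose the band while hemizygous siblings keep it.

About a third of carriers should be homozygous. If all instead retain the true target, I will suspect the insertion, try amplifying its right border, and ask for another line.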